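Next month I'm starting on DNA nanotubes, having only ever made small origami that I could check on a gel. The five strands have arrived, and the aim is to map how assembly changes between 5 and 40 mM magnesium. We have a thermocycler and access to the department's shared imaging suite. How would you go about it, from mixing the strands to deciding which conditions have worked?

I'd screen by fluorescence microscopy, since these tubes usually grow to micrometres and stick in gel wells, just as aggregates do. If none of your strands carries a dye, order one with Cy3, or try SYBR Gold for a first look.

Check strand concentrations by A260, because unequal amounts limit growth. Make one master mix giving 1 µM of each strand in 40 mM Tris-acetate, 1 mM EDTA, about pH 8. Split it into 20 µL reactions with 5, 8, 12.5, 20, 30 and 40 mM magnesium acetate, remembering that EDTA takes up about 1 mM. Include a control missing one strand. Heat to 90°C for five minutes and cool to 20°C overnight with the lid heated. I'd expect 12.5 mM to work.

Just before imaging, dilute to about 50 nM in matching buffer, using cut tips to limit breakage. Put 5 µL under a clean coverslip and photograph ten preset positions with a 60x or 100x oil objective.

Success looks like separate, fairly stiff filaments, while haze or dots suggest poor assembly and bright clumps mean aggregation. Compare length, number and bundling across three independent anneals. Magnesium also changes sticking to glass, so focus into the solution before calling a sample empty. Finally, check your best two conditions by AFM or negative-stain TEM for the designed width.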